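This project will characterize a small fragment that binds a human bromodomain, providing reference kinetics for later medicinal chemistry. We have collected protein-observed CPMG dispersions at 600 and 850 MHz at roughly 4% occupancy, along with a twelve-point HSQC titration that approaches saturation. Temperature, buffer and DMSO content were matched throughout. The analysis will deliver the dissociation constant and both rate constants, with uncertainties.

Our primary analysis will take occupancy from the titration. A fragment that switches between bound poses can greatly increase the bound R2, and an equal-R2 fit would then return too little complex and too high a Kd, even with accurate shifts.

We will first flag pocket residues that stay faint near saturation, allowing for remaining free-bound broadening. Lineshape analysis will supply Kd. From total protein P and fragment L, we will set S = P + L + Kd and fix pB = [S − √(S² − 4PL)]/(2P). A Bloch-McConnell fit will float each state's R2 per residue and field, a global kex, and one |Δω| per residue. We will calculate koff = (1 − pB)kex and kon = koff/Kd, repeating the fit across the Kd and concentration uncertainties.

Because evidence for this bias is limited, we will also run the conventional fit and report both off-rates. We will accept the constrained model if it fits at least as well, retains the titration shifts, and assigns high bound R2 to the flagged residues. Its agreement with the titration Kd is built in and will not count as support.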